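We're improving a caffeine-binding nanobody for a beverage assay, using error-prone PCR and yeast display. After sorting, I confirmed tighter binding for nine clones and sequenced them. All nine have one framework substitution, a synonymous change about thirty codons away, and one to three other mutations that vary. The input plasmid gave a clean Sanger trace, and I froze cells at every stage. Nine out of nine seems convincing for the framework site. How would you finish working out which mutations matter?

The synonymous change travels with your framework substitution every time. Independent errors would rarely produce the same pair repeatedly, so these clones probably share an ancestor. That ancestor may have been a minor plasmid variant, since Sanger traces can conceal anything under about 15–20%, or an early PCR product. A bottleneck could have spread it through the library before sorting, with later errors making its offspring look unrelated. How often this happens is not well established, so check your own library as follows.

First, thaw the cells frozen before the first sort and plate them on medium that selects just for the display plasmid. Sequence four colonies taken at random. This matters more than anything else here, and another trace of the input plasmid cannot replace it.

Second, align them with your binders, keeping synonymous changes visible and merging any identical binders.

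Third, treat mutations common to both groups as presumptive background. Use the fraction of presort clones carrying the pair as a rough starting frequency, f. A neutral pair would appear in all nine binders with probability f^9, or about 39% if f is 0.9. If the stock cannot be recovered, leave the framework effect unassigned for now.

Fourth, decide whether four colonies suffice. Detection probability with n colonies is 1 − (1 − f)^n. For a variant at 20%, four give you 59%, while fourteen give about 96%. Finding nothing in four argues against dominance, but you would need more to argue that sorting enriched the pair.

Fifth, examine the variable mutations. Give priority to different substitutions within one binding loop, or those that alter charge or size in a similar way.

Finally, isolate and verify a single parent clone, and introduce each candidate and the framework substitution separately. Run binding titrations against the parent in newly transformed yeast. Test candidates that show no gain again with the framework substitution, because an inherited change may still support another mutation's effect.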